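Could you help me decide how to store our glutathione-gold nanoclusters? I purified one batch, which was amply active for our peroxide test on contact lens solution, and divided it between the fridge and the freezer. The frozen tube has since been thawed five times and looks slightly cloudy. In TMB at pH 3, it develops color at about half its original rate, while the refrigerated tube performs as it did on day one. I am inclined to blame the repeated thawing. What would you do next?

Most people would first compare untouched and deliberately freeze-thawed aliquots, and that is the right move here.

When separately made batches differ in activity, growth pH deserves a look. Clusters grown unadjusted, near pH 2, can be some 30 times slower than those brought to pH 10 before heating, despite similar mass and ligand content. Your tubes came from one batch, however, so they share the same synthesis history. Growth pH cannot account for a gap that opened during storage.

1. Divide some refrigerated stock into six aliquots. Keep three cold, and freeze and thaw the other three five times.
2. Mix each gently and note any cloudiness or sediment.
3. Assay them together at equal gold concentration, using the same TMB and peroxide solutions at pH 3.
4. Compare the initial slopes at 652 nm after subtracting a blank without clusters.

If cycling reproduces the loss, retire the cloudy tube and keep your working stock refrigerated. Check its rate periodically to establish a shelf life.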